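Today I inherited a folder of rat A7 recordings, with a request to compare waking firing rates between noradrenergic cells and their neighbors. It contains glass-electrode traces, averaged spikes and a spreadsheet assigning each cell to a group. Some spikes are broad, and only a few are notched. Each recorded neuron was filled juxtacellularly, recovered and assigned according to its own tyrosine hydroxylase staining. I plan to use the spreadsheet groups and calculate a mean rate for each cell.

The staining belongs to the very neurons that were recorded, so their identity does not depend on spike shape. If I had only waveforms and nearby dye marks, overlapping widths and missing notches could mislead me. I would then screen for a disproportionately late trough, dividing onset-to-trough time by onset-to-zero-crossing time. That screen only nominates candidates, however, and these cells already have the stronger evidence. I will keep the spreadsheet assignments, divide each cell's waking spike count by its time awake, and compare the groups as planned.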